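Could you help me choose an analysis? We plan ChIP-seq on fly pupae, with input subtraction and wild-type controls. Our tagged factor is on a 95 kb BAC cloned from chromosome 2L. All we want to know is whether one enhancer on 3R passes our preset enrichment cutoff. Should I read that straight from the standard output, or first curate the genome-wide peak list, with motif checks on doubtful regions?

Your tagged flies have extra copies of one region, and a score that grows with quantity can be mistaken for stronger activity. Bacterial surfactant halos mislead in a comparable way, widening with how far the molecules travel as well as with their potency. With a BAC, suspect peaks can accumulate across the source interval despite both controls, probably because of copy number. Anyone compiling a target list should exclude that interval and restore peaks only on independent evidence.

To affect your answer, though, those reads would have to align at your enhancer. They align to 2L, and you're asking about 3R with a cutoff already fixed. You may well see the pile-up, but removing it would change nothing at your site. Read the enhancer straight from the standard output.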